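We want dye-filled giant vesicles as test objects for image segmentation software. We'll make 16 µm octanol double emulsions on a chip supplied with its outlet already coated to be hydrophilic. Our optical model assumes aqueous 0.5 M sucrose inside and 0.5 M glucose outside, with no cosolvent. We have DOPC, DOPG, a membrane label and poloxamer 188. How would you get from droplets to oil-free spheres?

Most replies would warn you about oil sticking to the outlet walls, which your coating already addresses.

The less obvious issue is that you're dropping an ingredient from the standard mixture, so the other standard amounts may no longer suit. A dose of surfactant that keeps drops apart can also wreck a newly exposed membrane, perhaps by tugging it unevenly as the oil slides off.

You'd probably copy the customary 5% poloxamer, but no cosolvent means no glycerol, and that combination can rupture vesicles. Your software might then be tested on leftover oil droplets. Results are mixed between labs, with no established explanation, so find out on a few microlitres. Look for labelled rings with dye inside, and keep 5% if you get plenty.

If the dye ends up outside, try this recipe, which has support from one setup. Use 0.1% w/v poloxamer outside, 0.02% inside, and 25 mg/mL of 2:1 DOPG:DOPC. Your droplets want a channel about 13 µm high, a mean speed near 1 mm/s and roughly 30 seconds of residence. If caps remain, raise lipid or charge first. A one-minute spin at 2,000 × g is the fallback, but expect a wider spread of diameters.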